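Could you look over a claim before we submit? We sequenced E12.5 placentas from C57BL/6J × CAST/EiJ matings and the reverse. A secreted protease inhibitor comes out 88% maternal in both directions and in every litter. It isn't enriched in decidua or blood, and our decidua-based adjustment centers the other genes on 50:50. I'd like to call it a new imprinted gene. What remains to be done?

Hold the claim, because a gene made by maternal cells stuck to invasive trophoblast could pass all those checks. That narrow band comes away with the placenta but barely registers in whole decidua, so your adjustment can fix the average and miss this gene.

Run RNA in situ hybridization across the boundary. Any clear expression in neighboring maternal cells leaves the 88% uninterpretable, even alongside trophoblast signal. Then measure allelic expression in trophoblast cultured from both crosses. Meanwhile, write that the tissue is maternally biased and that trophoblast allele usage is unknown.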